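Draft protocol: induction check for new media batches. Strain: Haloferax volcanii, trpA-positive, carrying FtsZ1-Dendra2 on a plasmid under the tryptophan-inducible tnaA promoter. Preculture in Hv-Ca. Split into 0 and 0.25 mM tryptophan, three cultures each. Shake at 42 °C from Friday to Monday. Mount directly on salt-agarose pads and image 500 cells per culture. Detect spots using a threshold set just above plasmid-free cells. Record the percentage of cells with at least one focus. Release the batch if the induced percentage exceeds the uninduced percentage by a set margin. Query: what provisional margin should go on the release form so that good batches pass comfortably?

What would a useful margin require? Uninduced cells must mostly lack foci, and induced cells must still show them on Monday.

Does the medium itself induce? Acid-hydrolysed casamino acids contain essentially no tryptophan, so that is unlikely. But this strain makes its own, and I expect some basal expression from a plasmid present in several copies.

How much leak would score positive? Native FtsZ1 already builds structures that gather the tagged protein into a small area. A few tens of molecules there could exceed a threshold set just above plasmid-free cells. That threshold excludes autofluorescence but does nothing about leak. A cell with thirty tagged molecules in a focus counts the same as one with three thousand. The uninduced percentage could therefore be high already.

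Will induction last the weekend? The dose is about 50 mg per litre. Building biomass needs only several milligrams per litre, but tryptophan also induces the tryptophanase that degrades it. With doubling times of three to four hours, the cultures will probably spend a day or more in stationary phase. By then the inducer may be depleted, and division has largely stopped. Both should narrow the difference further.

Is counting noise the problem? With 1,500 cells per condition, the standard error of the difference is at most about two percentage points, before culture variation. That is small, but it can't rescue a gap that may be near zero.

I would put no percentage margin on the form, because I think good batches are quite likely to fail this test. Instead, measure background-subtracted fluorescence per cell in exponential cultures, a generation or two after induction. Set the release limit from the ratio of induced to uninduced signal in batches you already know are good.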